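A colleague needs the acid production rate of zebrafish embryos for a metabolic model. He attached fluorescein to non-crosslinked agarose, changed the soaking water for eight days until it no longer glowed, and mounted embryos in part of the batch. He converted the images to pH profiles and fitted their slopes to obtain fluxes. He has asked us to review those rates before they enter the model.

Take the unused agarose through complete dissolution in DMSO, acetone precipitation and an overnight acetone soak. Despite clear washes, perhaps half his signal could be unbound dye, distorting the slopes and every derived rate.

He should dry and recast the polymer, photobleach several spots and monitor them for about eight minutes, one for 1–2 hours. They should stay dark, with his original gel serving as a positive control. The cleanup is only lightly validated, so any refilling calls for another round. Once it passes, he should recalibrate, image fresh embryos and refit the fluxes.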